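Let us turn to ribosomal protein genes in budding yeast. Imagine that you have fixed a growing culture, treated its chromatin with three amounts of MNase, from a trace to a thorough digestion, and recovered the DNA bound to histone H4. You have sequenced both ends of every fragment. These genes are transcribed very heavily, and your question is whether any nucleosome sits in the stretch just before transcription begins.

Notice the small shoulder to the left of the mononucleosome peak when you plot fragment lengths from the trace digest. That DNA came down with a histone, and it is where fragile nucleosomes end up, because even a trace of enzyme cuts inside them. Keep only nucleosome-sized DNA and you throw them away. Keep everything together and a few percent of the library disappears under the rest. Either way, you see an empty promoter.

So give the shoulder its own track. Take fragments shorter than 140 bp, count them at each position, divide by the total number of short fragments in that digest, and multiply by a million. Do likewise for the 140–200 bp class.

Now inspect the 200 bp before the start site. In the trace digest, you are looking for a short-fragment peak where the longer class dips. Follow it through the series. It should fade, until the short fragments simply trace the ordinary nucleosome array.

Without the H4 pulldown, other bound proteins would dominate that peak. Even with it, you cannot tell an unwrapped nucleosome from a hexasome.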